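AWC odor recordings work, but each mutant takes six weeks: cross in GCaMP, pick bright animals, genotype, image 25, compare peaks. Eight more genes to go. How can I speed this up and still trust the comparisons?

Run the eight genes in parallel and screen them before collecting full datasets. Most of those six weeks is waiting for generations, so two overlapping batches of four could bring the first pass down to about three months.

- Use one integrated GCaMP line. Picking bright animals suggests that you have an array, and brightness selection can bias responses. Request an established AWC integrant, plus one on another chromosome for linked genes.
- Keep a stock of reporter males, set up the crosses together, and validate all genotyping assays beforehand. Single about 16 fluorescent F2s per cross, then fix the reporter in the homozygous mutants. Include dim F2s, which may be your homozygotes if the mutation weakens the reporter's promoter.
- Screen 10 to 12 animals per mutant over two days, blinded and interleaved with shared wild-type controls. This finds large effects, so treat borderline results as unresolved. Use nulls where possible, since a promoter allele may leave function in AWC.
- Test a moderate and a strong odor concentration in each animal, since saturation can hide defects. Record the same AWC subtype throughout.
- Script the analysis, using mean ΔF/F in a fixed window after odor removal, which is less noisy than the peak. Account for day and multiple comparisons.

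Confirm hits with 25 fresh animals and a second allele or rescue. If imaging then becomes the bottleneck, a low-magnification multiworm arena can record a dozen or more at once. For awkward linkage, making the mutation by CRISPR directly in the reporter strain avoids the cross.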